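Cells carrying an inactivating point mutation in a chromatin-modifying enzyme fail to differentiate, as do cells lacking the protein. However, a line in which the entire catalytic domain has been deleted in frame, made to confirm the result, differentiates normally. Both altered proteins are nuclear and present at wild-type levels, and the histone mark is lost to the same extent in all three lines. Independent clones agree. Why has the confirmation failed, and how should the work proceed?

The deletion has probably given a true answer: catalysis is dispensable for differentiation. That line loses the mark and still differentiates, while the null shows that the rest of the protein is needed, perhaps as a scaffold. One verified inactive variant that works outweighs one that fails, because a substitution can disturb more than catalysis even at normal protein levels. The point mutant is the result that needs explaining.

Its dead domain may get in the way, binding substrate without turning it over and trapping the protein or its partners on chromatin. Deleting the domain would remove that obstruction. Alternatively, the substitution may misfold the domain and disrupt a noncatalytic interaction. Compensation in the deletion line is less likely, given that independent clones agree.

I would express wild type, the point mutant and the deletion in null cells at endogenous levels, alongside a different inactivating substitution and the original mutant with substrate binding also disabled. Choose a substitution that inactivates by another mechanism, since a similar active-site change may share the defect, and confirm that each mutant is inactive. Rescue by the double mutant would support trapping. If the different substitution rescues, the defect is peculiar to the original allele, but its failure would not overturn the deletion result. If the freshly introduced deletion fails, suspect adaptation in the original lines.

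Next, compare chromatin residence by FRAP or salt extraction, occupancy by CUT&RUN, and partners by co-immunoprecipitation. Trapping predicts tighter binding and possibly interference in wild-type cells, whereas a structural defect predicts lost partners. Before concluding that the mark is unnecessary, measure it at differentiation genes with spike-in normalization, since bulk assays can miss local retention.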